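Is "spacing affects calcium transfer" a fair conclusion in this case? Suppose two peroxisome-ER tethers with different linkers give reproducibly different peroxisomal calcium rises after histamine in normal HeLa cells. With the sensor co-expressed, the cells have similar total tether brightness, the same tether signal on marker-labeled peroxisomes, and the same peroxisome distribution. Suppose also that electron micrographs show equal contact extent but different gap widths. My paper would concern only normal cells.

Yes, that is a fair reading of those data.

The time to doubt a linker comparison is when the linker also changes where things are. In HeLa cells, qualitative evidence shows that one variant can label peroxisomes and gather them near the nucleus while another looks diffuse and leaves them dispersed. A calcium difference could then be credited to gap width when it really reflects localization.

In your case, the tethers reach peroxisomes equally well and the peroxisomes sit in the same places, with the sensor present and at comparable expression. Contact extent matches too, and you would have measured the gaps directly. Those are the conditions under which a difference can be attributed to spacing.

You don't need to add an ACBD5 knockdown. That becomes necessary when claiming that a construct replaces the native tether or that two constructs are equivalent, and you are claiming neither.

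Show the localization images and gap measurements beside the calcium traces, and conclude that spacing affects the peroxisomal calcium rise for these tethers in normal HeLa cells.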